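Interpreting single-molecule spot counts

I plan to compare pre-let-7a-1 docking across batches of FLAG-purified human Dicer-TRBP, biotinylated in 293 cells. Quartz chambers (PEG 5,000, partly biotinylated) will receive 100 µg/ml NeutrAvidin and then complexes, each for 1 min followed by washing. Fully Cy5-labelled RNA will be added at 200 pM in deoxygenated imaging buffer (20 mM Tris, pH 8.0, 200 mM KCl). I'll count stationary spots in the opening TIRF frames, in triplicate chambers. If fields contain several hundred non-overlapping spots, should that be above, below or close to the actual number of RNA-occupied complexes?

A stationary spot represents Cy5 RNA held near the surface, since free RNA at 200 pM diffuses too quickly to give more than faint background. Overcounting would require RNA to stick somewhere other than Dicer-TRBP. PEG suppresses adsorption, NeutrAvidin lacks avidin's strong positive charge, and pH 8.0 with 200 mM KCl further discourages electrostatic sticking. Dozens of stray spots per field would be needed to matter, whereas a sound surface should give roughly a handful. A chamber without complexes would measure that background.

Undercounting would require occupied complexes to be invisible. The RNA is fully labelled, and using the opening frames with oxygen removed leaves little opportunity for bleaching. Some Cy5 will be inactive or briefly dark, but probably only a small minority, and inspecting several frames recovers most blinking molecules. Loss of the label through cleavage is also unlikely, because Dicer needs magnesium to cut and the buffer contains none.

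With the spots resolved from one another, the count should be close to the actual number of RNA-occupied complexes in the field, perhaps slightly below it. Comparing docking efficiency between batches then requires the same RNA incubation time and comparable densities of immobilized complex.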